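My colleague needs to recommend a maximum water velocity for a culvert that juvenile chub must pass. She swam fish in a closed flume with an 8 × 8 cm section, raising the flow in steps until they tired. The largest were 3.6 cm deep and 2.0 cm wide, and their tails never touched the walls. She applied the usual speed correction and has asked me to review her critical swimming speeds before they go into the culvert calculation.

I would hold the culvert calculation. These fish block about 9% of the section, which meets the conventional 10% limit but can depress critical speed by a fifth to a quarter. Confinement probably distorts both flow and stroke even when tails clear the walls, and the standard correction restores little of the loss.

Retest in a square section of side √(A/b), where A = π × depth × width / 4 and b is the fraction blocked. Design work calls for b near 0.02, giving 17 cm. Evidence comes from one other species, so compare size-matched chub in both sections.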